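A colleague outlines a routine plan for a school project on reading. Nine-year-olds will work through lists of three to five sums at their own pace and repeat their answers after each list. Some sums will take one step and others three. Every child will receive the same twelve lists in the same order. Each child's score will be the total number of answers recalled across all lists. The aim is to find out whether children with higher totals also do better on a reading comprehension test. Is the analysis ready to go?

Yes, the plain total suits this question.

Mixing sum lengths does cause trouble in a different use of this task. Children of this age remember the answers to long sums less well than the answers to short ones. When lists contain a fixed mix, the answers with more long sums after them tend to be the easier, short-sum answers. Someone estimating forgetting by comparing individual answers across delays can therefore underestimate it, and needs to match or adjust for the length of the sum behind each answer.

Your plan takes one total per child and compares children who have all met the same lists. Nobody receives a larger share of hard answers, and no answers are being sorted by delay. Whatever makes long-sum answers harder to remember is part of the task for everyone, and unadjusted totals remain useful for measuring differences between children.

Proceed in the usual way:

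1. Give every child the same instructions and practice, and write down the answer produced for each sum.
2. Score recall against that answer, so that a child who miscalculates but remembers the result gets credit. Decide beforehand whether answers must be recalled in order.
3. Add up the credited answers across the twelve lists, applying a rule set in advance to any unfinished sessions.
4. Look for bunching at the top or bottom of the scale, and check reliability, for example by comparing two halves with similar list sizes.
5. Plot the totals against reading comprehension, and report the correlation with its confidence interval.

Describe the result as an association between performance on this memory task and comprehension. Keep the lists and scoring as they are, and run the study without a correction for sum length.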